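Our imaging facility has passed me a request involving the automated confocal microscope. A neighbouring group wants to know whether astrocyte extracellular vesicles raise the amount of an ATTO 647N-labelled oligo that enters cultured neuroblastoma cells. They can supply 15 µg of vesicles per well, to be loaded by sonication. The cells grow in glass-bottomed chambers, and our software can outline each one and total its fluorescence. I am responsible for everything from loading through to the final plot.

The instinctive first move is to ultracentrifuge the loaded vesicles so that free dye cannot haze the images. But sonicated preps this small can come out of one spin with hardly any signal left, and no microscope can recover material that never reached the well. I can clear the haze by rinsing the cells after incubation. Until recovery has been demonstrated, the vesicles will go on unpurified.

1. I will sonicate 15 µg of vesicles with 1 nmol of oligo in 20 µL of DMEM, using a closed tube in a bath. A tube of oligo and DMEM alone gets identical handling.
2. I will empty each tube into its own chamber of about 100,000 cells, for a final 250 µL with vesicle-depleted serum. Both chambers then hold 4 µM oligo. Equal input is essential because most of the cargo probably remains outside the vesicles.
3. I will reserve other chambers for no treatment and for lipofection.
4. After 4 hours, I will rinse thoroughly and image with fixed laser power and gain, avoiding saturation.
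5. I will calculate mean fluorescence per cell in each chamber and subtract the oligo-only value from the vesicle value. The plot will show this difference across replicate chambers, together with the fraction of positive cells.

A separate loaded sample will go onto 4 µm aldehyde/sulfate latex beads, which need only gentle centrifugation. They should glow, while beads exposed to oligo alone should not. The size of the spin loss has not been widely tested, so any proposed cleanup gets a before-and-after bead comparison, with a vesicle marker stain to help distinguish lost vesicles from lost cargo.

If the excess is faint, I will vary the vesicle dose. Bright spots could be endosomes, so I will not claim cytosolic delivery. If naked oligo enters readily, or the group needs the loaded dose, we must scale up and validate a purification.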